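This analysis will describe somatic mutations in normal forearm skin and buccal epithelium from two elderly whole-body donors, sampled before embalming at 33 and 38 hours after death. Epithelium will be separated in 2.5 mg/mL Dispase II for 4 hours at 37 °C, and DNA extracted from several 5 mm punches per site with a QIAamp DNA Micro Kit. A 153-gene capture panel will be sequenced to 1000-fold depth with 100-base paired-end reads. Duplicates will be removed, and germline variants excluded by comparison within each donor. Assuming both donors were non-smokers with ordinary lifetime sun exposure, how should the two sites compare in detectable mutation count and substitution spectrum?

I start with a mutation fixed in a basal cell during life and copied into a clone. Death leaves that sequence unchanged, so my first question is whether the DNA survives 33 to 38 hours. Nucleases will begin cutting it, probably faster in the moist mouth, but it would have to fall to around 100–200 bases to compromise these libraries. At this interval, particularly with refrigeration, I expect mostly kilobase lengths or longer, which library preparation fragments anyway. The five hours between donors should matter little, and sampling before embalming avoids formaldehyde damage.

Next, Dispase releases the epithelium and leaves behind stroma that would dilute the mutations. Four warm hours may cost some viability, but cannot appreciably change clone proportions. A 5 mm punch covers about 20 square millimetres and should contain hundreds of thousands of nucleated epithelial cells or more, leaving ample independent molecules after extraction, capture and duplicate removal.

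The larger loss comes at variant calling. At 1000-fold depth, a practical threshold of roughly 1% allele fraction requires a heterozygous clone to occupy about 2% of the punch, or 0.4 square millimetres. Most small clones will be missed at both sites, but aged, exposed skin commonly contains larger ones. Comparison within each donor removes inherited variants while retaining these local mutations.

I therefore expect clearly more detectable mutations in forearm skin, probably severalfold or more, with few in each buccal punch. Skin should be dominated by ultraviolet-type C>T changes at dipyrimidines, with characteristic CC>TT doublets. Buccal epithelium should show an ageing pattern, including C>T at CpG sites and some T>C, without a substantial ultraviolet or tobacco signature, though its low count will make the spectrum less precise. The post-mortem delay should not obscure this contrast.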